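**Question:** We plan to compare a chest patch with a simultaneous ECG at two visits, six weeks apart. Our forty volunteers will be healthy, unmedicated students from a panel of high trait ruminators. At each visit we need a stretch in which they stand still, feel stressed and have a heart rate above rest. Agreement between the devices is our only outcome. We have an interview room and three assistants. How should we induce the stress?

**Best answer:** People usually worry about beta blockers flattening the pulse, but your volunteers take no medication.

You will, however, be challenging the same people twice, and responses often weaken with familiarity. That spoils an experiment when it depends on a response that disappears, or on two responses being equal. With the Trier Social Stress Test, for instance, reliable increases in rumination over an early resting baseline can nearly vanish at a second visit.

Although your volunteers are ruminators, you need only heart rate and felt stress to rise, and that test can raise both on each occasion. The rises needn't match, because the two devices record the same heartbeats.

Use the standard Trier test both times. Record a resting period, allow time for preparation, and then run five minutes of speech and five of mental arithmetic before a neutral panel.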